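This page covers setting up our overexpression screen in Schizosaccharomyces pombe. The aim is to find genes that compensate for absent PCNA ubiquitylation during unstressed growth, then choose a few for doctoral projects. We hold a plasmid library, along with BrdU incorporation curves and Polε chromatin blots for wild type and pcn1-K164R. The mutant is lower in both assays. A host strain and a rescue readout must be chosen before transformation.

Screen in rad18Δ, using a phenotype you have first tied to PCNA ubiquitylation. Rescuing K164R's large defects would probably select genes that prop up a faulty clamp. Its slow bulk synthesis is not reproduced by deleting Rad18, nor its low bound Polε by deleting Rad18 or the SUMO ligase Pli1.

1. Test wild type, rad18Δ, K164R, the double mutant and pli1Δ together. Published findings are mixed, so verify the pattern in our background before committing the library.
2. Accept a readout only if rad18Δ and K164R share it and the double is no worse, because that points to their common loss of ubiquitylation. Keep entry timing separate from progression.
3. Try single-stranded gaps, reduced late-S loaded PCNA and delayed late regions as candidates, since bulk BrdU can miss these effects.
4. Compare transformants at equal progress, defined as BrdU signal divided by its final value, so that shifted timing cannot pass for rescue.
5. Confirm hits with a second accepted readout. Do not restrict them to Polδ partners, because the proposed role in finishing Okazaki fragments is still a model.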